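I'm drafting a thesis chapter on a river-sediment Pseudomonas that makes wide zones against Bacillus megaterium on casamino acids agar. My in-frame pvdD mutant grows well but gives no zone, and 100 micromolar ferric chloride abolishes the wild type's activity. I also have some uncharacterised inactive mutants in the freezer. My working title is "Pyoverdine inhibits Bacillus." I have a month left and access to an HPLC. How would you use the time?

Spend it finding out whether that title is true. Losing pvdD can take a different inhibitor away too, and iron turns off the same pathway, so neither result identifies a molecule.

Give priority to purified pyoverdine. Load filtered supernatant onto C18, rinse with water, elute with 70% acetonitrile, dry it and check purity by HPLC. On your usual Bacillus plates, apply amounts below, at and above what the producer makes, alongside iron-saturated material and solvent.

Then thaw those mutants and see whether any still make pyoverdine. Compare extracts from glucose minimal and casamino acids cultures on the same agar as well. Plentiful pyoverdine without a zone argues that it is insufficient.

Finally, extract wild-type and pvdD cells and supernatants with ethyl acetate, saving the aqueous phase, which holds pyoverdine. Run reversed-phase HPLC to 100% acetonitrile, hold there for late compounds, and assay every fraction.

Keep your title if realistic doses give wide zones and activity travels with pyoverdine. Until then, claim only that inhibition requires pvdD and low iron.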